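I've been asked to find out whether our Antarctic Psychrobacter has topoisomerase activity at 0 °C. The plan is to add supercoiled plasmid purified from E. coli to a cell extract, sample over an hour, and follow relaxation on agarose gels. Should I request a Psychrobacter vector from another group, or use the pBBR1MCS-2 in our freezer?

Pairing an all-purpose plasmid with this genus makes me hesitate. A vector that a host cannot copy disappears as the cells multiply, which probably explains why pBBR1MCS-2 gives no transconjugants in some Psychrobacter strains. Labs disagree about it, so for complementation I'd start with a native-replicon shuttle and check it empty.

Our strain may well be one that can't maintain pBBR1. But E. coli does all the copying here, and the plasmid meets Psychrobacter enzymes only in a tube, as a substrate. Supercoils can be relaxed whether or not the origin works in the living organism, so my answer would be the same either way. I'll prepare the pBBR1MCS-2 and run the time course.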